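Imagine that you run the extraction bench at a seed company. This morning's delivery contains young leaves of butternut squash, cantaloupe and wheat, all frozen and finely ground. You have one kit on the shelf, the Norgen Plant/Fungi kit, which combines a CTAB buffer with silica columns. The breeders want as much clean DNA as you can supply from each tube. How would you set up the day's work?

Most of you would put everything at 65°C, as the instructions say. Put only the wheat there. Give the squash and cantaloupe their ten minutes at about 25°C, with a couple of inversions, and then finish normally. You can expect something like triple the DNA from squash and half again from melon, generally with a better A260/A230.

Why would less heat give more? Remember that freeing DNA is only half the job, because it must also stick to the column. We suspect, without proof, that heat brings out mucilage that gets in the way.

Why heat the wheat, then? The benefit isn't universal. Arabidopsis seems not to care, a grass can do worse unheated, and SDS-based kits have shown no advantage.

All this rests on one laboratory, with very little on grasses, so check your own material. Divide about ten powders per species equally between the temperatures and measure by fluorometry. Take the log of each unheated-to-heated ratio, average, and exponentiate. Keep the species apart, or your squash could conceal a loss in wheat.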